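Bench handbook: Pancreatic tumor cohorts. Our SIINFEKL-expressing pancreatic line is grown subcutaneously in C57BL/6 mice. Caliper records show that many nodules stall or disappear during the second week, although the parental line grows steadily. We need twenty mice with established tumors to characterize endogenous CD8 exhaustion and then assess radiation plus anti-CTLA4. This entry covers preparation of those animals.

1. On day 0, inject 5 million cells subcutaneously and 200 µg of depleting anti-CD8, such as clone 2.43, intraperitoneally. Twenty mice require 4 mg plus excess. This can give tumors in every mouse, whereas extra cells alone still face CD8 attack.
2. Never repeat the dose, because CD8 cells must return. Expect abundant infiltrates bearing exhaustion markers by about three weeks, probably because antigen outlasts the antibody.
3. Confirm depletion in blood within days, then follow recovery weekly. Use an unblocked staining clone so that masking cannot mimic depletion.
4. Harvest or treat after recovery, within humane endpoints. Measure multimer binding, PD-1, CD39 and peptide-stimulated interferon gamma, since markers cannot establish dysfunction.
5. Give undepleted controls identical therapy, and stain both groups' tumor-specific cells for CD103. Briefly blocking the implantation response can eliminate this resident population and prevent cures by radiation plus anti-CTLA4. Starting that combination three weeks after anti-CD8 remains untested.
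6. Before committing the full cohort, pilot take, growth and infiltration against an isotype control, because the supporting evidence is narrow.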